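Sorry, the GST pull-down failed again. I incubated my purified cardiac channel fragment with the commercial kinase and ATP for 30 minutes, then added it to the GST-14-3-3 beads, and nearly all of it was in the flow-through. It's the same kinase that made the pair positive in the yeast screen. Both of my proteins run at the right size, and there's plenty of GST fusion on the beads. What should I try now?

Most likely, too little of the fragment is phosphorylated, so check that before another pull-down. Run it with and without kinase on a Phos-tag gel, alongside any saved flow-through, and test a known substrate to confirm that the enzyme is active.

If there's little shift, try two hours and overnight at 30°C with 1 mM fresh ATP, 10 mM magnesium chloride, 1 mM DTT and roughly one kinase per 50 substrate molecules. Desalt the fragment first, since EDTA, phosphate or high salt can inhibit, and check the datasheet for required activators, such as calcium and calmodulin or lipids.

If it's mostly shifted, the binding is probably too weak at your concentrations, as single 14-3-3 sites often have micromolar affinity. Use 10 to 20 µM GST-14-3-3 in a small volume for two hours at 4°C, in HEPES with 100 mM NaCl and phosphatase inhibitors, and wash briefly. Check also that your fragment covers everything in the yeast construct, because tight binding often needs two sites, and that the 14-3-3 isoform matches. A known phosphorylated ligand will tell you whether the beads are functional.

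If the kinase works on its control but not your fragment, it may need a priming phosphorylation or an intermediate kinase that yeast supplied. In that case, coexpress fragment and kinase in HEK293 cells and pull down from that lysate.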